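Fluorescent fatty acids are fed to worms to image stored fat. I've been reading that the usual rule, that the brightest spots are gut granules, fails in newly dormant daf-2 larvae. There they are mostly lipid droplets, perhaps because of fat laid down beforehand.

My other reading concerned mice built to lose microglia on demand. The two genes used for targeting are also expressed in lung interstitial macrophages, which disappear as well. Each identification rule held only until someone looked at another stage or organ.

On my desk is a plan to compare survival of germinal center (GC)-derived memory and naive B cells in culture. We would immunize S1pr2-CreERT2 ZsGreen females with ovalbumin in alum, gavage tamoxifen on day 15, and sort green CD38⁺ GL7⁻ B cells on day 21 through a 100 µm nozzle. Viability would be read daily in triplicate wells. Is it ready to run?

Nothing but the driver establishes origin, and a solitary criterion admits every population that happens to meet it. Green is my bright spot, and my lung macrophages are activated cells that enter memory without visiting a GC. They could fill half of each memory well, and I'd attribute their survival to a history they never had.

So it isn't ready. Waiting until day 15 offers no assurance, because S1pr2-CreERT2 can keep labeling these cells. Since labs report different outcomes, I need our own measurement. Isotype gating could cost half the real cells, and bait may prefer the others.

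I'll add Vav-tTA and tetO-H2B-mCherry to track division, inject 2 mg doxycycline on day 12, and supply 1 g/L in sucrose water for six days. Using each mouse's GC and follicular cells to place the boundary, I'll plate mCherry-low and mCherry-high memory separately.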